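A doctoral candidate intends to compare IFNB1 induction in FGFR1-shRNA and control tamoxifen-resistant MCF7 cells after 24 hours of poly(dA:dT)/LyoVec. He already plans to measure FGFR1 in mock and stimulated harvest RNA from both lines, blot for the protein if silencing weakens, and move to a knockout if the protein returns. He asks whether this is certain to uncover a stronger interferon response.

**1. Will his RNA measurements catch a loss of knockdown?**

Yes, at the transcript level. In these cells, a day of transfected poly(dA:dT) lifts silenced FGFR1 mRNA all the way back, while controls remain where they were. Comparing knockdown with control under each treatment exposes that closing gap. Testing resting cells, or stimulating controls only, would miss it.

**2. Is the knockout certain to reveal greater IFNB1 induction?**

No. It is a sensible first move if protein returns, because it doesn't depend on RNA interference, but it has not been shown to recover a hidden effect. It is also unproven that the returning mRNA supplies functional protein early enough to blunt the response. His blots should therefore span the whole 24 hours, and include a reagent-only group.

**3. Suppose FGFR1 mRNA recovers and IFNB1 differs only slightly and uncertainly. What should he decide?**

He can claim neither that FGFR1 is irrelevant nor that rebound masked its effect. He should describe the shRNA result as inconclusive, run the blots, and proceed to the knockout if the protein comes back.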